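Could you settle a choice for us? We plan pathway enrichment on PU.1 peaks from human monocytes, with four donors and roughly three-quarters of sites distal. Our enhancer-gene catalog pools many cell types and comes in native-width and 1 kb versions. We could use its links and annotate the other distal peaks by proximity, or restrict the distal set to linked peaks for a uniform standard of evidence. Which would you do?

Consider what that uniform standard selects for. It asks whether a relationship has been recorded, which depends on where people have looked as well as on what is true. If most relationships are still unrecorded, insisting on a record removes much real information. A test across hundreds of genes can tolerate some wrong assignments, but it gets nothing from observations that you withhold.

Many of your unlinked PU.1 sites will regulate something, often the closest gene. Excluding them lowers sensitivity, so you could report a pathway as unenriched merely because its enhancers are poorly catalogued.

Take your first option, because link maps need the nearest-gene fallback to show a dependable gain over proximity alone. Assign peaks within 5 kb of a start site to that gene, follow the links where you have them, and give the remainder to the nearest start site. Use a test that corrects for assigned sequence length, such as Poly-Enrich. Expect a clear improvement on distal peaks and a modest one once promoters are included.

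Download the native-width version. Enlarging enhancers to 1 kb sounds like a harmless way to catch near misses, but it worsens enrichment results much more often than it improves them.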